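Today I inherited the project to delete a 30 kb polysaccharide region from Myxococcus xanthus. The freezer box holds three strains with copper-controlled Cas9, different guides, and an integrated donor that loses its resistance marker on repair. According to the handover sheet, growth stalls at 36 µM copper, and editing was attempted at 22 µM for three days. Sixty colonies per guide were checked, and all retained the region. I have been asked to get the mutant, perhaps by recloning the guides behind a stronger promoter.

I notice that these guides have only been tried at a dose the cells could live with for days. I need them to endure Cas9 for just one generation, so 36 µM is not my upper limit. If Cas9 is scarce, extra guide RNA is unlikely to help. I will change induction first.

Five times the stalling dose is 180 µM, comfortably below the roughly 500 µM that wild type tolerates. I will grow the strains with selection and no inducer for 48 hours at 30 °C, wash them, and give them four hours at 180 µM without the antibiotic. They can then recover in inducer-free soft agar for five to seven days. I will patch for marker loss, run PCR from outside the arms, and sequence.

Sixty negatives only put each guide below about 5%. I will pick 300, enough for a 95% chance at 1%.

Pulsing rests on little evidence, so I will track survival and deletions alongside uninduced and 22 µM cultures. Cloning can wait until I have those counts.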